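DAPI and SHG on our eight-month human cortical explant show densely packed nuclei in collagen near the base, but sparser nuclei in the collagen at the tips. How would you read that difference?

My best reading is active fibrous tissue growing in from the meninges at the base, rich in fibroblasts and macrophages. The tips may carry a thinner, quieter sheath or native pia pulled out with the array, since both give SHG. The base sits nearest the meningeal cell supply and is irritated by platform movement. Density alone cannot tell you which tissue is older, or which cells are present.

I'd check three things, in this order:

1. Rule out signal loss. If nuclei get dimmer as well as fewer with imaging depth, suspect attenuation, shadowing or poor DAPI penetration. Reimage from the side, or restain overnight with about 0.3% Triton. Sparse but bright nuclei suggest a real difference.
2. Count nuclei per tissue volume on several edge and centre shanks. A thick basal layer looks more crowded in a projection even at equal density.
3. Identify the cells. Elongated nuclei aligned with fibres suggest fibroblasts, crowded round ones suggest inflammatory cells, and tight clusters may be giant cells. CD68 and alpha-SMA will help separate macrophages from myofibroblasts, and GFAP will reveal attached brain tissue.

Be more cautious about the tips, because removal can strip cells and drag surface tissue down the shanks. Snug sleeves around individual tips favour growth in place, whereas a sheet bridging several could be displaced pia. Trace any vessels in the SHG view facing the tips and overlay them, mirrored, on a pre-insertion photograph of the cortex. Matching paths indicate pia, though scar may coexist, and large spikes on those electrodes in the last recordings suggest it moved there at removal. Check any surgical video too. Without vessels or a photograph, report the tip tissue's origin as undetermined.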